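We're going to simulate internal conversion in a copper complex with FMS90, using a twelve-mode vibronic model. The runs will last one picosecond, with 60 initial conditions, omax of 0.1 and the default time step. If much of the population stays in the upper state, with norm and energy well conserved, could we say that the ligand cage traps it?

Your result would depend on a threshold that sets both how similar and how different a newcomer must be. Such a threshold rejects good candidates at either extreme, and conservation checks only describe the candidates that got in.

At 0.1, even a modest resemblance to an existing basis function disqualifies a child. I suspect that this would hold population in the upper state of your complex, and you'd credit the cage.

In FMS90, omax is the minimum parent-child overlap at spawning and also the maximum overlap of the back-propagated child with existing functions. Jumping to 0.9 would just shift the rejections to the first test. Run identical initial conditions at 0.4, 0.5 and 0.6, counting accepted spawns. If the plateau disappears, it was probably an artifact. Consider trapping only if it persists across that range.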